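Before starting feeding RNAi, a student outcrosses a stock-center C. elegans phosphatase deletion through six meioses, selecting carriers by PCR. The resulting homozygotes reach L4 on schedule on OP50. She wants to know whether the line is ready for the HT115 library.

Each selected meiosis retains a neighboring mutation with probability 1 − r, where r is the recombination fraction. Six give (1 − r)^6, or 74% at 5 cM.

If that mutation is silent on OP50, healthy growth there cannot lower those odds. Yet HT115 alone can make it severe, as with RB2355's copper-importer defect, though how often is unknown.

She must therefore time several outcrossed lines to mid-L4 on pure empty-vector HT115, keeping those that match an independent null. She should start from bleached eggs, since even 1% OP50 can let an affected line pass.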